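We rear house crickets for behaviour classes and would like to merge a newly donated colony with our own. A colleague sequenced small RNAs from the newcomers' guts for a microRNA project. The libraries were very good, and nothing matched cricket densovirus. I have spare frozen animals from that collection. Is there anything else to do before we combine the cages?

Test the donated colony by PCR before mixing. Extract DNA from animals sampled across its cages and amplify two densoviral regions plus a cricket gene, alongside positive and water controls. Until then, its status is undetermined.

Good libraries can miss a virus that the host does not process into small RNAs. Densovirus-infected mosquito cells can lack such reads even when other infected stocks of their line are full of them. That evidence is slim and may not extend to crickets, so let the direct test decide. A confirmed positive outweighs the sequencing.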